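An effect that comes and goes between observations leaves little trace in them. The RNA-binding protein PP7, for example, stays on its target hairpin for only seconds in living cells, for unknown reasons. A microscope taking one frame every fifteen seconds misses most of its visits.

Likewise, when certain oily drug formulations are digested in vitro, drug leaves the aqueous phase within minutes and later partly returns, possibly because digestion products temporarily exceed what the medium can hold. The last sample understates the dip. The mechanisms differ, but both events outrun the sampling.

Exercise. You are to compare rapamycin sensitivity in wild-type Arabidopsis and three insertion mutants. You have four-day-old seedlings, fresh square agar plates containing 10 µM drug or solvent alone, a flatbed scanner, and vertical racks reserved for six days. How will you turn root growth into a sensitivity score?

Solution. Nothing guarantees that this response lasts as long as the experiment. The spell of slow growth is the counterpart of the binding visit or the dip, and measuring only across all six days could make every line look tolerant. Rapamycin at 10 µM can in fact stop inhibiting wild-type roots within two days, with precipitation a possible explanation. Unlike PP7 visits, which recur, this effect must be caught at the start.

Mark tips on the plate backs at transfer and daily thereafter, then scan once with a ruler. Score each day as mean treated increment divided by the same line's mean solvent increment. If scores climb towards one, compare all four lines in a common window before that recovery, probably the first 48 hours.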